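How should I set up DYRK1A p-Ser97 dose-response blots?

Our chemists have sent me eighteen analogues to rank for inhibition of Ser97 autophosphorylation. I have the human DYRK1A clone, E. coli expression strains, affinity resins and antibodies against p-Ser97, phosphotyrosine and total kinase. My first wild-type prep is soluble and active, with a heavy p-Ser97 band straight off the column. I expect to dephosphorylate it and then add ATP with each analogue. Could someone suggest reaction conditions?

The p-Ser97 band records something that happened once, while the kinase was folding. If you remove that phosphate, the mature protein puts essentially none back, leaving you nothing to inhibit.

You need Y319E expressed at 6 °C. Low temperature postpones Ser97 phosphorylation, and the glutamate imitates the activation-loop tyrosine phosphorylation that appears to precede it. Cold alone won't do: wild type made that way may shift on the gel with ATP, but it gains no p-Ser97.

1. Clone Y319E with N-terminal GST and C-terminal Twin-Strep tags in a cold-shock vector. Y319D works too. Don't put either acidic residue at Tyr321, as the protein will aggregate.
2. Induce E. coli with 1 mM IPTG for 24 hours at 6 °C.
3. Purify in the cold on Strep-Tactin, then glutathione resin. Keep it on the beads and use no phosphatase.
4. Test it beside cold-expressed wild type, with and without ATP. Expect similar peptide activity, but new p-Ser97 only in the mutant.
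5. Use 0.5 pmol kinase per 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP.
6. At 37 °C, add analogue (1% DMSO) for 30 minutes, BSA to 0.1 mg/ml for 30 more, then 100 µM ATP for two hours. Going to 1 mM ATP can weaken inhibition.
7. Elute in SDS-urea buffer and probe with all three antibodies.
8. Compute (analogue − no ATP)/(vehicle − no ATP) and fit a four-parameter logistic curve.

Run peptide assays for selectivity, but don't rank by them, since they can understate a folding-selective compound's potency a hundredfold or more. The mutant probably captures only part of the real intermediate's behaviour, so confirm your best analogues on wild type in cells, adding them before induction.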